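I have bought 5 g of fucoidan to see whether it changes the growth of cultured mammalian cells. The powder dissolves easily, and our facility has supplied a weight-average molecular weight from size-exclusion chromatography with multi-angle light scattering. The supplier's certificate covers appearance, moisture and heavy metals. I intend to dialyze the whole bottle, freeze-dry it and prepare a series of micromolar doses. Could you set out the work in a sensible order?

Confirm that this lot contains fucose and sulfate before you dialyze any of it. A powder sold as fucoidan can be mostly glucose-based material, or mannitol with no detectable fucoidan, and still return a believable molecular weight. Light scattering does not identify what scatters, and dialysis cannot recover a polymer that was never there. Test the powder as received.

1. Record an infrared spectrum. A missing sulfate band at 1210–1260 cm⁻¹ is a strong warning, while a band near 1620 cm⁻¹ suggests uronic acids. Take no comfort from bands at 1000–1100 cm⁻¹, where mannitol also absorbs.

2. Hydrolyze 10 mg in 2 M trifluoroacetic acid at 120 °C for two hours, then dry, redissolve and filter. Run anion-exchange chromatography with pulsed amperometric detection against standards that include fucose, glucose, mannitol and uronic acids. Fucose should be a major component, whereas mannuronic and guluronic acids point to alginate. Inject an unhydrolyzed aliquot to find free sugars. Express amounts per gram of powder, because shares of detected sugars ignore everything the detector misses.

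3. Obtain carbon and sulfur by combustion, using plasma emission spectrometry if sulfur is at trace levels. Estimate sulfates per sugar as 2.25 × (%S/%C). This assumes six-carbon residues and that all sulfur is bound sulfate. There is no validated cutoff, but a value near zero means essentially no sulfation.

4. Check that the three results agree, ideally beside a verified fucoidan. Replace the lot if fucose or sulfate is missing, and call it a mixture if other components dominate. You can outsource these tests or obtain composition data for this exact lot.

5. Only then purify the material, remeasure its size and calculate molar doses. Meanwhile, record it as "sold as fucoidan, identity unverified," with its lot number and mass concentration.

A pass tells you what the cells will receive, although it does not promise that they will respond.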